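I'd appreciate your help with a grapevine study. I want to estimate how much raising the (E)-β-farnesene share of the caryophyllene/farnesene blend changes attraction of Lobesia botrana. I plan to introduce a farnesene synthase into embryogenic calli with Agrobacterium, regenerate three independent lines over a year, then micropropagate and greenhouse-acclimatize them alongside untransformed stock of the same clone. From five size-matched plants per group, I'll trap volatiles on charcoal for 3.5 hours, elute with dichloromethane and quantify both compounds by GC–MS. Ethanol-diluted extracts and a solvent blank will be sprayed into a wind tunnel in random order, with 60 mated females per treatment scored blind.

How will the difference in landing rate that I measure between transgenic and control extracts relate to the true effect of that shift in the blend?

If I got a wrong answer despite a clean blank and convincing GC–MS ratios, I would look first at the year of transformation and regeneration, which the control plants never experienced. A somaclonal change or an insertion could alter other odours that the moths detect. To mislead me, however, it would have to rival a deliberate change in a known host cue and recur in three independent lines. Random changes are unlikely to do that, while shared micropropagation, acclimatization and size matching should remove most transient culture effects. I can also check the existing chromatograms for shifts in other attractants, particularly dimethylnonatriene.

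I would next ask whether the synthase changes the dose along with the ratio. It adds farnesene and draws on the same precursor as caryophyllene synthesis, so absolute amounts may move. Much of that is the intended manipulation, though, and I am quantifying both compounds. Since L. botrana responds to the proportions of these terpenoids, I would suspect dose only if landing followed total amount rather than ratio across the lines.

I therefore expect the measured difference to approximate the true effect of the blend shift in the wind tunnel, with no substantial bias from regeneration. The likeliest direction is fewer landings as farnesene rises well beyond its natural share. With 60 females per treatment, each difference carries roughly 15 percentage points of uncertainty either way, which probably exceeds either bias. Control extract spiked with farnesene to the transgenic ratio should give much the same response.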